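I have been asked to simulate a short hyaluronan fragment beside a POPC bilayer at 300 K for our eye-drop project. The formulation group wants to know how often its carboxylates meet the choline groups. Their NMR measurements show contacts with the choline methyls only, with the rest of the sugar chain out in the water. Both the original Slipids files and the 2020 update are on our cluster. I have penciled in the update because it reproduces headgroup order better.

Before committing, I should ask which parts of the lipid my answer depends on. Choosing by headgroup order goes wrong when a solute settles near the esters. In POPC, the 2020 update describes the upper sn-1 chain less well and brings the two esters level, although sn-1 should lie deeper. For a molecule bound to the carbonyls, I would start from the original and examine chain order and ester depths.

This fragment touches only choline, however, and I am measuring nothing against the esters. The region the update improves is the one I need, so my first choice stands.

I will begin with a solute-free bilayer at 300 K, using Verlet lists, particle-mesh Ewald and dispersion corrections, with both cutoffs at 1.4 nm. Once the area has settled, I will compare it and the thickness with experimental values at that temperature to catch setup mistakes.

Next I will calculate S = ⟨3cos²θ − 1⟩/2 for each headgroup and glycerol hydrogen, where θ is the angle between its C–H bond and the bilayer normal. Averaging the absolute deviations from NMR values will tell me how well the surface is described. I expect some mismatch, since the update reduces that error without removing it.

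Then I will add the fragment and its counterions to the water, equilibrate again and run production with the same settings. I will take the contact cutoff from the first minimum of the radial distribution function between carboxylate carbons and choline nitrogens, count contacts in each frame and estimate the uncertainty by block averaging.

My report will name the release and mention that its weaker sn-1 chain lies outside the region being analyzed. A second set of simulations with the original is unnecessary for this question, so I can start building today.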